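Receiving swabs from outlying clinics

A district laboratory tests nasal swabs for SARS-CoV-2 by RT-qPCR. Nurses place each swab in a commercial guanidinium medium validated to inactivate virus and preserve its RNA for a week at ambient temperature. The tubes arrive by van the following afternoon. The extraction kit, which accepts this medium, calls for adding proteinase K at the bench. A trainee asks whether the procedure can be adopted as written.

It can. Adding proteinase K on receipt comes too late when swabs travel in plain water or Hanks-based medium, because nasal RNases work throughout the journey and staff must open infectious tubes. In that case, prefilling tubes with the enzyme in water protects the RNA and allows heat inactivation with the cap on.

Here, however, the swab enters a guanidinium medium that already denatures RNases and inactivates virus, and delivery falls well within its validated holding time. The trainee should keep the existing tubes, add the enzyme when the kit directs, and extract as usual.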